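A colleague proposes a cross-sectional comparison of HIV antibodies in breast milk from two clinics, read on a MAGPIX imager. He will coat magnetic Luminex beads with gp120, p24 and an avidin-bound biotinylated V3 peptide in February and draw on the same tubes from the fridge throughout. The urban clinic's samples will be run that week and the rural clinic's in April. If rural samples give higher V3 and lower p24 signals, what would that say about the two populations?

It could say nothing about them, because clinic and bead age change together. Refrigerating these beads for weeks can increase some signals while decreasing others, with biotinylated antigens especially liable to vary. Calibrating the imager or rescaling whole plates will not remove shifts that differ by antigen.

I would first try freezing. As soon as coating is finished, he should block and resuspend in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide at pH 7.4, then store one-run vials at −80°C, leaving some of each bead type refrigerated. Both directly coupled and avidin-bound antigens tolerate a single thaw.

To learn whether this actually helps, he should titrate just-thawed control serum in triplicate against both stocks on a shared plate after 24 hours, when they should agree about as well as replicates. He should repeat that at six weeks with newly coated beads included. If the stocks have separated, the new beads show which one wandered.

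If the frozen vials stay closer to the new beads, he should base the comparison on frozen vials for both clinics, with the same control on every plate.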